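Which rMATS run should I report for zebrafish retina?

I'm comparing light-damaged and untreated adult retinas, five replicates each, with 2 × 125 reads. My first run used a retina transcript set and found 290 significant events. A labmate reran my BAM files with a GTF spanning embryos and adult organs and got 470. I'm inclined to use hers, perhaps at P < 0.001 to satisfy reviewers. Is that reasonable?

Accepted answer: Decide event by event. Your reads stayed the same, but rMATS gained templates from isoforms that retina may not express. The additions probably include real changes you missed and events with a path that doesn't exist. Your proposed cutoff won't fully separate them. A likely, though untested, explanation is that a missing isoform collects changing reads from junctions it shares with a present one.

Join the tables on coordinates, remembering that inclusion and exclusion labels can flip, and mark calls unique to her run. Make sure your smaller set covers isoforms from damaged retina too.

Then do the part that matters most, which is checking each path independently. A matching retinal long-read transcript is good evidence. Otherwise, merge both treatments and look for split reads on all defining junctions. An exon with 200 reads entering and none leaving has a healthy inclusion total but no demonstrated inclusion path.

Report the supported events, plus unsupported calls as a fraction of each significant list across several read thresholds. EventPointer BAM, which works mainly from alignments, offers a second opinion. This screening lacks formal validation, so use RT-PCR for anything central.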